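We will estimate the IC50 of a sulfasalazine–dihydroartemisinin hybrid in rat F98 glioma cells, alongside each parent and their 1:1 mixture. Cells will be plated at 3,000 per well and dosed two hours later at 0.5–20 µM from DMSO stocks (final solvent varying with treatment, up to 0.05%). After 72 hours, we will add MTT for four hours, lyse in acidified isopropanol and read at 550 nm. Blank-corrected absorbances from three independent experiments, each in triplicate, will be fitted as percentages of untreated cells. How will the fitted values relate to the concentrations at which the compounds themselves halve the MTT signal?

My first thought is that the reference cells lack DMSO, so any solvent toxicity would be credited to the drugs. But 0.05% is about 7 mM, roughly ten to twenty times below the 0.5–1% at which growth usually starts to suffer. Even a few percent of inhibition would barely move a midpoint, and lower doses may carry less solvent still.

Could the controls saturate? Assuming 96-well plates and a doubling time of roughly 20–24 hours, 3,000 cells become 25,000–35,000, approaching confluence only near the end. Some flattening could make the MTT midpoint differ from that for cell number, but the MTT signal is the stated endpoint.

I also consider sulfasalazine's colour, but it absorbs mainly near 360 nm and should contribute almost nothing at 550 nm at 20 µM in acidified solvent.

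I therefore expect the fitted values to match the nominal concentrations at which the compounds themselves halve the 72-hour MTT signal, within ordinary assay error, wherever the curves cross 50%. Sulfasalazine alone generally needs hundreds of micromolar, so I would expect to report it as above 20 µM without extrapolating. I would also state whether the mixture's concentration refers to each component or their sum.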